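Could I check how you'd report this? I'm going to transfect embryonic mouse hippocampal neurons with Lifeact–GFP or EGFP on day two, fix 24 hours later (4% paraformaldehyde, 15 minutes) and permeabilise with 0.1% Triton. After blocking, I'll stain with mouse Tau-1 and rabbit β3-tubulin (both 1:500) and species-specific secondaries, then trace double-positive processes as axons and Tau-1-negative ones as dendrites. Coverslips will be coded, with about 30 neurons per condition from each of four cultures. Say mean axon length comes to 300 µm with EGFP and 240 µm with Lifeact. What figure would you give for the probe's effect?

I'd report that axons were 60 µm, or 20%, shorter with Lifeact–GFP than with EGFP, 24 hours after transfection.

That's 300 minus 240, divided by the control's 300. EGFP is the right baseline, since both groups go through transfection and express a fluorescent protein. Could the probe just change how much of the axon you can see? Lifeact concentrates in actin-rich structures while EGFP fills the cell, so that would matter if you traced the green signal. But you're tracing Tau-1 and β3-tubulin, stained identically on coded coverslips, so the different GFP distributions shouldn't create the gap.

For the uncertainty, I'd calculate the Lifeact minus EGFP difference within each culture and give the mean with a 95% confidence interval across those four pairs. Your n is four cultures, with about 120 neurons measured per condition, and the two overall means alone can't tell us how wide that interval will be.

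I'd word it as axon length at day three, since some of that length grew before transfection. So the figure is a 20% reduction under your expression conditions.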